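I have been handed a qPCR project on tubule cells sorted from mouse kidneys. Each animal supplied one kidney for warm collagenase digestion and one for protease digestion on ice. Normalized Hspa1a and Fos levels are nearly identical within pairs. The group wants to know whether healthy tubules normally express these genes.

My first instinct is to trust the cold samples as baseline. But cold digestion can still induce heat shock genes, plus its own response, so agreement settles nothing. That evidence comes from one system, so I should check kidney directly.

I will add 10 mM 4-thiouridine during 30-minute digests, alkylate the RNA with iodoacetamide, and sequence it, since ordinary qPCR cannot count the resulting T-to-C conversions. Unlabeled digests will give background. Genes labeled heavily during digestion, but weakly in intact mice labeled equally long, point to induction by our procedure.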